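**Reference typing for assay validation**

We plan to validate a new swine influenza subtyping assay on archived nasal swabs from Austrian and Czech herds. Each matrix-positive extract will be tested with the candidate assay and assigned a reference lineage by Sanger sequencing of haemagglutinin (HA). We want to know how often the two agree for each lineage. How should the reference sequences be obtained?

Generate them with the pan-HA-SIV primer pool, run on its own cycling programme. Universal HA primers are the obvious choice, but at least one such set yields no trustworthy sequence from most European pig swabs, even strongly positive ones. The pool restores about two thirds of these losses.

1. **Sort the extracts by matrix Cq.** Build the main panel from those at or below 30, because most weaker swabs fail even with the pool. Report weaker swabs separately.
2. **Combine all four primer pairs.** They target avian-derived H1, human-derived H1, 2009 pandemic H1 and H3. Both the failure and the recovery occur in all four lineages.
3. **Prepare 25 µL one-step reactions.** Use SuperScript III with Platinum Taq and 5 pmol of each primer. Include positive and no-template controls to expose failed runs and contamination.
4. **Enter the pool's programme.** Start with 48°C for 30 min and 94°C for 2 min. Follow with 45 cycles of 94°C for 30 s, 55°C for 30 s and 68°C for 40 s, and end with 68°C for 2 min. The expected recovery applies to these primers and this cycling together.
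5. **Pilot about eight swabs below Cq 28.** Cover the local lineages and run the universal protocol alongside, since experience with the pool rests on viruses from 2015–2016. The universal set is acceptable if it reads nearly all of them, with every lineage represented. Do not substitute high-load isolates, which fail less often and would flatter it.
6. **Sequence the 180–230 bp products.** They span the HA cleavage site, which is enough to assign a lineage, though not to characterise the whole gene.
7. **Review gaps and disagreements.** Record failed sequencing as a missing reference, never as a negative. If the candidate reports two lineages, retest by lineage-specific RT-qPCR before counting an error, because the pool can miss one.

Adopt the pool as the default reference method for this validation.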